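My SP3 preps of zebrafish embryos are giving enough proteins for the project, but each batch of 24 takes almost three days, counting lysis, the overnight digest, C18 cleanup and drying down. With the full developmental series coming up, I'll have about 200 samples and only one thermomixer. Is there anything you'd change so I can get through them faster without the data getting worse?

I'd drop the C18 cleanup and dry-down, and move to 96-well plates. Well-washed SP3 digests are usually clean enough to inject, and 200 samples then fit in three plates with QCs and blanks.

Lyse everything beforehand, measure protein and freeze equal aliquots of 10 to 20 µg. Using a plate magnet and multichannel, bind as usual and wash three times with 80% ethanol, removing the last wash thoroughly. Digest in about 50 µL of 50 mM ammonium bicarbonate, transfer off the beads and acidify to 1% formic acid. Spin and use the magnet again before loading, because stray beads block columns. A trap column or Evotips adds protection.

Keep the overnight digest, since it costs no working time. After 15 to 30 minutes of shaking, a well-sealed plate can go into a 37 °C incubator, freeing the thermomixer. From lysates, expect a plate ready each morning. If you need same-day results, try trypsin/Lys-C at 1:25 for three to four hours.

First, split one pooled lysate and run four replicates each way, comparing identifications, CVs and missed cleavages. Use your yolkiest stage, as it is the hardest test. If that looks dirty, desalt in a 96-well C18 plate. For the series, randomise stages across plates and put the same pooled lysate on each, so batch effects can't masquerade as development.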